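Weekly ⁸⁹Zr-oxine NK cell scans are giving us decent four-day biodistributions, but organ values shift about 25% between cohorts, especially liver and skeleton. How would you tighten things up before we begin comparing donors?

I'd start by standardizing cell condition and activity per cell, because those are the likeliest sources of your variation. Damaged or clumped NK cells end up in the liver, and the zirconium they release goes to bone.

Bank one donor's cells as a reference, and fix the expansion day, post-thaw recovery and cytokine support. Label at a constant cell density and oxine concentration for 15 to 20 minutes in protein-free buffer, then wash three times with protein-containing medium. Aim for roughly 10 to 20 kBq per million cells, if your scanner allows, and hold that within about 20%. Use zirconium of similar age each week, and check oxine complex formation each time. Before injection, require at least 90% viability, at least 95% cell-associated activity and no clumps. Keep cell number and time to injection constant, along with mouse strain, sex and age, since growing bone takes up more zirconium.

To locate the problem, plot your existing liver and bone values against viability, activity per cell and holding time. From now on, add a scan at 1 to 2 hours and culture a labeled aliquot through day four. Early liver differences suggest damaged cells, whereas late bone differences with poor retention in culture suggest label release. Flushing a femur helps separate marrow homing from mineral uptake.

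If the counts are in mineral, pilot deferoxamine so that released zirconium is excreted and differences in cell death don't pass for marrow homing. With animal approval, give 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily until the last scan, alternating legs. It won't clear debris from the liver, and iron depletion could affect NK cells, so check their function and label retention in the drug and include an unchelated group. If it helps, use it for every donor.

If all organs shift together, suspect the measurement. Subtract syringe and tail activity from the injected dose, synchronize clocks, scan a known standard each session, and fix the reconstruction and region definitions. Check a subset by gamma counting, and report both percent injected dose per organ and per gram.

Then run the reference donor for three weeks, aiming for between-cohort variation of about 10 to 15%. For the comparison itself, include that reference every week, test each donor in at least two independent labelings with four or five mice each, and treat week as a block in the analysis. That design protects you even if some drift remains.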